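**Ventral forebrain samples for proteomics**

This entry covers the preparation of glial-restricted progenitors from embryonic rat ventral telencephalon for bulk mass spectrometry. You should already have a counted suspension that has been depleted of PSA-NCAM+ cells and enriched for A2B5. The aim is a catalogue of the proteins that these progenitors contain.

Telencephalic neurons can share the progenitors' sorting markers, so extra columns leave their proteins in your sample.

1. Stain an aliquot for βIII-tubulin, because contamination varies by region.
2. If neurons are present, seed onto fibronectin/laminin in serum-free DMEM/F12 containing N2-type supplements and 10 ng/mL bFGF, which sustains progenitors while neurons die.
3. Passage twice over about seven days, discarding floating cells, because neurons attach weakly.
4. Harvest once a sister well lacks βIII-tubulin, since surface markers cannot establish purity.
5. Label lysates as culture-expanded, because growth may alter protein levels.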